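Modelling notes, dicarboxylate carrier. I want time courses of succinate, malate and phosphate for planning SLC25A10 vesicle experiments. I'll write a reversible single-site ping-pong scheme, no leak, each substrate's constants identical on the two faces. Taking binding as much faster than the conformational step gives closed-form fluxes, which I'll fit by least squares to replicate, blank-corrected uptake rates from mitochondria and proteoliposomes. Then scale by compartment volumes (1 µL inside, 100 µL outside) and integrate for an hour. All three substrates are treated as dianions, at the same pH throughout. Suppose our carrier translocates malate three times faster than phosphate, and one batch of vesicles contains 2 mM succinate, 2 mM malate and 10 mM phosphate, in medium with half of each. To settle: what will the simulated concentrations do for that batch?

The first expectation is that nothing changes. Every substrate is twice as concentrated inside, but with no leak the carrier can only swap one dianion for another. Exporting one down its twofold gradient means importing another up an equal gradient, so no exchange has a driving force.

Could the rapid-binding approximation or the fitted constants introduce a false flux? That would require the equations to break detailed balance. Let a be each substrate's translocation rate constant divided by its dissociation constant, and let W be the sum of a × concentration over all three substrates on one face. The net efflux of substrate S is then proportional to a × (S_in × W_out − S_out × W_in). Here S_in = 2S_out and W_in = 2W_out, so the bracket is exactly zero. Because each substrate has the same constants on both faces, this holds for any values the fit returns. Rapid binding preserves that balance, and equal charges and pH leave no electrical or proton term.

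Malate's threefold faster translocation speeds its movement equally in both directions. It would affect tracer exchange, but gives no net transport. The unequal volumes only rescale fluxes that are already zero.

The simulation will give flat lines for the whole hour: 2 mM succinate, 2 mM malate and 10 mM phosphate inside, and 1, 1 and 5 mM outside. This batch starts at exchange equilibrium.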